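Can a dose measured in one setting be trusted in another? Targocil stops staphylococci growing in broth by preventing export of a wall polymer. Move them to serum and, for no known reason, many times that dose can fail to keep the polymer from increasing.

Similarly, a drug concentration that paralyses laboratory-cultured heartworm larvae may leave host-reared larvae swimming, probably because the host produces sturdier worms. Both artificial settings inflate apparent susceptibility.

**Practice case**

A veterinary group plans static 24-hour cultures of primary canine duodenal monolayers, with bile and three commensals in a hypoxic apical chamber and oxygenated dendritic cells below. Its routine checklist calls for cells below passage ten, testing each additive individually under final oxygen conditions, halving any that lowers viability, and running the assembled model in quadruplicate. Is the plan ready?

The checklist judges each challenge away from its eventual surroundings, where any protection they offer goes unseen.

| Part | Staphylococci | Heartworm | Gut model |
|---|---|---|---|
| Challenge | Targocil | Paralysing drug | Bile |
| Test setting | Broth | Culture-reared | Sterile well |
| Relevant setting | Serum | Host-reared | Colonised well |

The group risks cutting bile needlessly, which might then allow bacterial overgrowth.

The table misses one twist. In the duodenal model on which this advice rests, commensals alone can be destructive, as can fasted-state bile alone, although the pair leaves the barrier sound. That unexplained effect needs checking in canine cells, so the plan needs revising first.

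Drop the halving rule. Titrate 0, 2, 4 and 8 mM bile salts, at 4:1 with phosphatidylcholine, in assembled cultures and sterile counterparts. Compare cell death and Lucifer Yellow leakage with additive-free hypoxic wells, and let only the combined wells determine which doses pass.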